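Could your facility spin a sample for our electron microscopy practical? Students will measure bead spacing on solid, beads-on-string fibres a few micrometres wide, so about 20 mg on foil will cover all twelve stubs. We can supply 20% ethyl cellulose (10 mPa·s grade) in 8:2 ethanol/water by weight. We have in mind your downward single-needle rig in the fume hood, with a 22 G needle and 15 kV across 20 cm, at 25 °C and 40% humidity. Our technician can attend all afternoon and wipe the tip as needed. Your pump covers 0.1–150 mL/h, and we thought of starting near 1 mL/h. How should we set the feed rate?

Your solution should have a density near 0.9 g/mL, so each millilitre carries about 180 mg of ethyl cellulose. At 1 mL/h, that delivers 3 mg a minute, or your 20 mg in about seven minutes. Even if only a quarter lands on usable foil, you need about half an hour of spinning. With a whole afternoon available, throughput gives us no reason to use the upper end of the pump's range.

The closer contest is between feeding and drying at the tip. You would supply about 0.3 µL a second, renewing a droplet of a few microlitres every ten seconds or so. Ethanol can evaporate appreciably in that time in a hood draught, leaving a surface richer in both polymer and water, which is a nonsolvent. A skin may therefore form and interrupt the jet. That would matter for a long unattended run, but your technician can wipe it away, and even spinning in bursts of under a minute would accumulate enough material.

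A much faster feed might keep the tip clear for longer, but it would also send more solvent across the same 20 cm and raise the risk of wet, merged deposits. At 1 mL/h, only about 12 mg of solvent a minute has to evaporate, which is negligible beside the hood's airflow, and strands a few micrometres wide should dry readily at 25 °C and 40% humidity. The average field of 0.75 kV/cm is also within the ordinary range for electrospinning.

As for shape, a low-viscosity grade has fairly short chains and tends to bead, which is what your students need. The exact width and spacing cannot be predicted from the feed rate, but the exercise doesn't call for a particular spacing. Even beads a hundred micrometres apart would give many intervals to measure on a centimetre-wide stub.

We can start at 1 mL/h as you suggest, with your technician wiping as needed, and collect until there is about 20 mg on the foil.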